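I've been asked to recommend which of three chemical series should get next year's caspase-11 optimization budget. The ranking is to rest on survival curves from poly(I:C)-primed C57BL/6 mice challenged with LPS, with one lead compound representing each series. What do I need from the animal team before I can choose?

First, I need a challenge that our primed *Tlr4*−/− mice don't survive. Below about 25 mg/kg LPS, death still requires TLR4, so a gentle dose could have me funding a TLR4 blocker. That figure comes from one colony, so we'll start at 25 mg/kg in PBS and go higher if our *Tlr4*−/− mice recover, checking that *Casp11*−/− mice still outdo wild type. Only around a quarter of those should live, so even our best lead may look modest. I'll request groups large enough for that, and rank the series at that dose.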